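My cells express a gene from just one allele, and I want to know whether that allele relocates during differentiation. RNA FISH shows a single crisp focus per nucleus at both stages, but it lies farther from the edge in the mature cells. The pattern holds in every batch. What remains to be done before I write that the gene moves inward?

You need to show that the focus is at the gene at both stages. RNA accumulating elsewhere could produce the same repeatable shift while the gene stays put. Repeat the staining with tyramide to secure the RNA signal, then denature and add a locus DNA probe in another colour. With both alleles visible, check whether each focus lies within your resolution-based cutoff of one, roughly 1 µm in 3D. If that holds consistently, compare those DNA positions between stages. Without that agreement, claim only that the RNA's position differs.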